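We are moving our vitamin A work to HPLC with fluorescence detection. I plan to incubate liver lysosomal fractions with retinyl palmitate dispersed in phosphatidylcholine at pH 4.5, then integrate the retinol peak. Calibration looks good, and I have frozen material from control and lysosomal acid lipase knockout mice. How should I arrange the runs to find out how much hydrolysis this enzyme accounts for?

Your retinol peak sums several enzymes, and lysosomal acid lipase contributes fully only when negatively charged phospholipids are present. On phosphatidylcholine alone, knockouts can therefore look normal with any detector.

Disperse the ester in 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally with 17 µM bis(monoacylglycero)phosphate. Run each fraction with vehicle and with 20 µM Lalistat 2, taking the difference as this enzyme's activity. The extent of masking is uncertain, so first compare both emulsions and check that the genotype gap widens. Keep your original mixture for examining the remaining acid lipases.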